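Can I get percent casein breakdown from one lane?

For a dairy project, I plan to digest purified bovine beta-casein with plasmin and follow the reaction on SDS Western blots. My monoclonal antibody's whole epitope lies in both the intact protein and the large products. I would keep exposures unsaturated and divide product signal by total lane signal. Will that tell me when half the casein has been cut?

Your halfway time could come out early or late, since that division assumes equal signal from every molecule. In digests of purified junctophilin-2, an antibody can show some forms strongly and others faintly, although all are denatured and carry its full epitope. Casein and your monoclonal might be free of this, but an unsaturated, tidy blot won't tell you.

Take one partial digest and run several dilutions on two gels. Blot one and stain the other with Coomassie. Divide each stained band's intensity by that form's mass, calculated from its sequence, to estimate relative moles. Then compare each product-to-intact ratio with the same ratio on the blot.

If they match, your formula is fine for those forms. Otherwise, try another antibody or attempt a calibration: divide blot signal by relative moles for each form, and divide your time-course bands by the resulting factors. Trust the factors only if they also work on a separate digest.

Until then, plot each band against its own values over time, and hold off quoting a halfway point.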